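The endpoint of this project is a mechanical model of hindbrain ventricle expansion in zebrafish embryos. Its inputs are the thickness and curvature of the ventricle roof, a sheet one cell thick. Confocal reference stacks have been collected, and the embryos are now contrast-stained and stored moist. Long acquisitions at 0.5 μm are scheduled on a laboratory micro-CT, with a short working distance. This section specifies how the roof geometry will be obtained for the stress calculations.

All sample tubes will be wrapped in reflective Mylar. Radiant heat during close, prolonged scanning can smear the roof and alter its curvature, corrupting both model inputs. Neither prior settling nor projection registration recovers the original shape.

Embryos will be embedded in barely melted cocoa butter in approximately 4 mm plastic straws. After setting, a few snug layers of film will be applied at specimen height, anchored away from the field, and checked for free rotation. Acquisition will begin once the equilibrated mount is stationary in matched-angle projections several minutes apart. Otherwise, wrapping or source distance will be increased.

Roof surfaces will initially be segmented by grey level, because the butter forms a featureless background despite its crystallinity. Extra filtering will require visible voids or texture.

Only sharp, unbroken roofs confirmed in histological sections will enter the model. Differences from confocal geometry will be reported, as shielding does not prevent preparation shrinkage. Because the film's benefit is poorly quantified, a reserve embryo will first be scanned wrapped, then rescanned unwrapped.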